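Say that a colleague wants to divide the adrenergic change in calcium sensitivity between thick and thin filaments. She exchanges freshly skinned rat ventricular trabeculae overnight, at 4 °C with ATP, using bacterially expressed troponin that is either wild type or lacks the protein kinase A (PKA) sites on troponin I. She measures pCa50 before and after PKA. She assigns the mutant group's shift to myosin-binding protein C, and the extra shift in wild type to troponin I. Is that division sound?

Trabeculae exchanged this way with unphosphorylated wild-type troponin keep about half their troponin I phosphorylation, roughly 0.9 mol Pi/mol. Her wild-type group therefore starts partway through the response she wants to measure, and the subtraction can understate the thin filament's share.

She should run a Phos-tag troponin I blot of the recombinant proteins and of tissue taken before exchange, directly after it and after a mock run without PKA. Only phosphorylation that starts low after exchange and stays low would support her baseline.

Otherwise, she should repeat the experiment with a dephosphorylation step between exchange and the first curve. Each mounted trabecula gets three rigor washes, three more with 1 mM MnCl₂ replacing EGTA, and an hour at room temperature in that buffer with 3,000 units/mL lambda phosphatase. Three ten-minute washes in relaxing solution follow.

The enzyme also dephosphorylates myosin-binding protein C, which suits her question, since both PKA targets then start low. She should treat both groups, blot again after measuring, and divide up the response using each trabecula's shift from its own dephosphorylated baseline.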